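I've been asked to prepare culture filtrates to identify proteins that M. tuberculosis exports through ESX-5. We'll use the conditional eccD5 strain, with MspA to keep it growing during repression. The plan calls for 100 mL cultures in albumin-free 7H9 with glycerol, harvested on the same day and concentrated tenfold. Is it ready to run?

I'm relying on extra permeability to support cells with a defect. But easier entry applies to other things in the broth too, and compromised cells may not cope with ordinary doses. That is probably why this strain lags in 7H9: MspA would admit metals it cannot detoxify. I'd be collecting filtrate from inhibited cultures, and might call a protein ESX-5-dependent when it is scarce because growth is poor.

So the medium must change first. Dropping copper won't suffice, because the usual 3.5 µM zinc also inhibits this strain. I'll mix the base myself without either, using 0.5% glycerol and 0.01% tyloxapol, and include 40 mg/L ferric ammonium citrate if I need more biomass, since iron is tolerated. Wild type with MspA grows normally regardless, so it can't validate the batch. Before scaling up, I'll check the unrepressed porin strain, which can itself be sensitive, against its empty-vector counterpart.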